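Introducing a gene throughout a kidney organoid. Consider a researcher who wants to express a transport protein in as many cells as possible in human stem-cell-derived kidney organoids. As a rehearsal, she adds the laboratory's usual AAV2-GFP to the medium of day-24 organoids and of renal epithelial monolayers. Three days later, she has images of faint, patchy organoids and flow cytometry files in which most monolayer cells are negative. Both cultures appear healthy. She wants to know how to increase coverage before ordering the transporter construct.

The fraction of renal cells labelled in culture depends heavily on the AAV capsid. At an equal dose, AAV6 can label most of a monolayer where AAV2 reaches a small minority and AAV9 hardly any. Faint organoids invite cutting, longer incubation or more vector, but the poorly labelled monolayer has no interior to penetrate. The capsid should be settled first, starting with AAV6.

Set up AAV6 beside AAV2, using an identical reporter cassette, and leave some cultures untransduced. AAV9 is optional. Count a spare monolayer well and several dissociated sibling organoids, then calculate the dose:

Volume (mL) = cell number × vector genomes (vg) per cell ÷ titre (vg/mL).

Begin at 100,000 vg per cell. An organoid of 80,000 cells then requires 4 µL of a stock at 2 × 10^12 vg/mL. Deliver this straight into the medium, keeping each organoid whole and suspended in its own well of a low-adhesion 96-well plate.

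After 72 hours, photograph the cultures and dissociate them for flow cytometry. Score live single cells against the untransduced gate. Save some organoids for sections or confocal stacks, since surface brightness says little about the centre. Staining with LTL and for PODXL shows whether proximal tubules and podocytes, respectively, have been reached.

Finally, repeat with the transporter construct and adopt the smallest dose that covers enough cells without lowering viability or inducing injury markers. Reporters flatter demanding cargo. An editor divided between two vectors, for example, may alter only a small percentage of its targets, and its effect should be followed for several weeks.

The evidence for this ranking in kidney cultures is narrow, and for organoids it rests on imaging. The pilot is therefore needed to establish actual coverage and tolerability. Other tissues, and delivery in animals, require their own comparison.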